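Anyone comparing isotope-tagged peptide digests would assume that a shrinking peak means enzyme cleavage. I read, though, that impurities in TMAB tagging reagents can add iodine or cyano groups to certain residues. The expected peptide is depleted by the labelling itself, and the enzyme gets the credit.

A brominated pollutant, 6'-OH-BDE 100, misleads in a related way. Accelerated solvent extraction encourages it to change, probably by rearranging, into something that leaves the chromatography column earlier. Counting only the familiar peak can miss contamination. Both procedures consume the molecule that they were supposed to prepare.

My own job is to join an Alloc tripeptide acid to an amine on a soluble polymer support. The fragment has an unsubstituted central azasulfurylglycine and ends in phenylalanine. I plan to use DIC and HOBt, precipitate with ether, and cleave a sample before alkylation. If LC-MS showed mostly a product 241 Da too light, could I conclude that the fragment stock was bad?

Between stock and measurement lies a reactive treatment that could itself make new species. For me it is activation, where those analysts had tagging or extraction. On solid resin, such fragments can split and attach only the N-terminal residue, probably owing to deprotonation of the sulfonyl-bound hydrazide nitrogen. Losing azasulfurylglycine (94 Da) and phenylalanine (147 Da) would fit exactly. On a soluble support I can only suspect this, but I might be condemning good material. Finding the unactivated stock pure would point to the coupling.

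Adding peaks together, as the pollutant analyst does, would give me no more peptide. I will instead block that nitrogen on the Alloc tert-butyl ester, with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate, then expose the acid with TFA and couple. The light product should largely disappear. If it does, I will cap, take Fmoc off with 20% piperidine, and alkylate.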